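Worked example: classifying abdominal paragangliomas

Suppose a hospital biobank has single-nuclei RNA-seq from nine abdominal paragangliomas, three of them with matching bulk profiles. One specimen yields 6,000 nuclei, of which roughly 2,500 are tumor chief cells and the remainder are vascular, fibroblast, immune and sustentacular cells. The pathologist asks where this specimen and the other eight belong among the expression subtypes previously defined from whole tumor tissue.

Represent this specimen by its 2,500 tumor nuclei. Confirm their identity with markers and inferred copy number, add their raw counts, and treat the other eight likewise before normalizing, correcting for platform and projecting onto the reference. Using all 6,000 would only appear to mimic bulk tissue, because nuclear yields need not track RNA contributions. The normal majority could carry the specimen toward stroma-rich tumors of another subtype. Keep that total as a comparison. Evidence across laboratories is mixed, so use the three matched profiles to check which construction agrees better with bulk.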